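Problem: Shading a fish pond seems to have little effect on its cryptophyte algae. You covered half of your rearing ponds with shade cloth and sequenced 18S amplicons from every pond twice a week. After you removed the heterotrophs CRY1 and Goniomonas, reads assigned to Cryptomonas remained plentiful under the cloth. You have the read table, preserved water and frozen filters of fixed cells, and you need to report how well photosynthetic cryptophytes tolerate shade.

Possible cause: Some remaining reads may come from cells without chloroplasts. These aplastidic cryptophytes can be abundant and appear to be classified within photosynthetic genera, so they pass through a filter based on names.

Remedy: Rebuild the result from cells scored for plastids.

1. Label the fixed cells by CARD-FISH (fluorescence in situ hybridization with signal amplification), using a general cryptophyte probe such as CryptoB. Counterstain with DAPI.
2. Check probe specificity, and confirm that a known phototroph still fluoresces after processing.
3. Score every labeled cell for chloroplast autofluorescence.
4. Divide plastidic labeled cells by all DAPI-stained eukaryotes, then multiply by total eukaryotes per milliliter.
5. Compare shaded and open ponds on that concentration. Show aplastidic cells and reads separately.

Do not rescale the reads by a single factor, because the plastidic fraction changes over time.

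Caution: Evidence for the hidden cells is narrow, and their affiliation is inferred. To check your ponds, run a separate CRY1 probe and subtract its count from the aplastidic total. The remainder estimates the heterotrophs that excluding CRY1 misses.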